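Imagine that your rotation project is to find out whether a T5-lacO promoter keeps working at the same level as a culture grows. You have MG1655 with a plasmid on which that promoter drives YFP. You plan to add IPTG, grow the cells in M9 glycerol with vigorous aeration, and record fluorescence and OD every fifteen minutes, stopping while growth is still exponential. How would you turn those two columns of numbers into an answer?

Fluorescence divided by OD tells you about a promoter only so long as the reporter's glow keeps pace with its expression. OD stands in for the amount of cell material, and in steady exponential growth, new protein balances dilution. A steady promoter with a faithful reporter therefore gives you a nearly flat ratio.

Now, a strong plasmid promoter, E. coli and minimal glycerol medium may ring a bell. Those are the conditions in which two flavin-based proteins, EcFbFP and PpFbFP, give a sinking ratio that people can mistake for repression. With either of those, you would change to iLOV and compare it with YFP or GFP.

But look at what is on your plasmid. It's YFP, which reports reliably in exactly these cultures. It needs oxygen to mature, and you are supplying plenty and finishing before the approach to stationary phase, when oxygen levels can shift. So the ordinary calculation is the right one, and you have nothing to rebuild.

Here is what you do. First, fill replicate wells with your YFP strain and with nonexpressing cells, on the same plate, with the same medium and IPTG. Second, keep the plate shaking and collect OD and yellow fluorescence together. Third, divide fluorescence by OD for every well at every reading. Fourth, subtract the ratio for the nonexpressing cells, which accounts for the light you would see without any reporter. Finally, plot the corrected ratio against time over an exponential stretch, say from OD 0.4 to 0.8.

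Then read the plot directly. If it rises or falls by more than the spread among your replicates, report that expression from the promoter changes. If it is level, conclude that the promoter's output is steady.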